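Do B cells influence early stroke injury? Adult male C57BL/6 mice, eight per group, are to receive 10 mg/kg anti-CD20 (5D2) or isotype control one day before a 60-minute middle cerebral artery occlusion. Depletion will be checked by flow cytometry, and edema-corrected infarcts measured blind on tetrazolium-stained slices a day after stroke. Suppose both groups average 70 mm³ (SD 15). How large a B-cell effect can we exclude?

The obvious reading is that depletion made no difference, within the precision of the experiment. The standard error of the difference is 15 × √(1/8 + 1/8) = 7.5 mm³. With 14 degrees of freedom, the 95% confidence interval is 0 ± 2.14 × 7.5, or about ±16 mm³. That is roughly 23% of the control infarct.

This reading could be undone if anti-CD20 had an effect of its own that concealed the effect of losing B cells. To hide a large benefit, for example, the antibody would have to worsen injury by nearly the same amount. CD20 is essentially restricted to B cells and is not a target on neurons or cerebral vessels, while the isotype group receives the same load of immunoglobulin. The control does not reproduce the clearance of antibody-coated cells, but much of that clearance in the circulation happens within hours, ahead of the occlusion. A substantial, opposite and closely matched effect would be an unlikely coincidence, and nothing here points to one.

The straightforward reading holds. With depletion confirmed by the planned flow cytometry, we can exclude, at 95% confidence, that removing these B cells increases or decreases mean infarct volume at 24 hours by more than about 16 mm³, or 23%. A smaller effect, such as 10–15%, remains compatible with the data.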